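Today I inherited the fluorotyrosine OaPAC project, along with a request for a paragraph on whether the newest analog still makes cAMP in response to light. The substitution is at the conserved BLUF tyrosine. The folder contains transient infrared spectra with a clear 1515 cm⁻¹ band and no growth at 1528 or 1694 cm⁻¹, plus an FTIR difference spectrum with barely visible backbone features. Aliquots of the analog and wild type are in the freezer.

My first thought is that the photocycle stops at the anionic radical and the FTIR confirms a dead enzyme. But would a working enzyme necessarily look any different?

The transient data limit only the yield per excitation. With steady illumination, a two-state model gives an occupancy of f = ΦσI/(ΦσI + 1/τ). Here Φ is quantum yield, σ is cross-section, I is photon flux and τ is the lifetime of the lit state. If τ were ten seconds, one successful switch per molecule every ten seconds would keep half the protein lit, however many absorbed photons were wasted.

Nor can I lean on the FTIR. It scales with lit occupancy minus dark occupancy, so a sample that starts partly switched on gives small bands. Both results could coexist with roughly normal catalytic efficiency. I need to thaw those aliquots.

I will start by comparing visible absorption before and during prolonged illumination, treating even a partial flavin red shift as a lead. Then, shift or no shift, comes the essential experiment, which is turnover under continuous light. I can link pyrophosphate release to NADH consumption and follow 340 nm.

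I will also compare the absolute dark rates of both proteins, since a high one would point toward a pseudo-lit population. An ATP series fitted to v = kcat[E][S]/(KM + [S]) will give me kcat, KM and kcat/KM. I want all three, because the two constants can fall together and leave the ratio unchanged. Finally, I will cross-check with illuminated reactions that are quenched before the coupling mix goes in.

I cannot shortcut this using phenol pKa, as fluorination alters reduction potential too. I also shouldn't promise activity, since precedent is slim and both explanations are unproven.

For now my paragraph will read: "Transient infrared revealed no light state, and backbone changes were small. Activity under sustained light remains to be measured."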